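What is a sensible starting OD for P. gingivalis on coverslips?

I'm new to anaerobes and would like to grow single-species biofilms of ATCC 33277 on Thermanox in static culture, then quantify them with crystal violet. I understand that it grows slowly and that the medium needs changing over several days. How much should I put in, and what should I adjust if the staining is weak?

Use a final A600 of 0.01. It isn't known to be the best possible density, but it gives this strain a clearly stainable biofilm on Thermanox in three days. You don't need extra cells to offset slow growth or medium changes, and in your setup a bigger inoculum can actually shrink the biofilm or prevent it altogether.

Give a 48-hour culture one wash in phosphate-buffered saline (PBS), then dilute it into pre-reduced brain heart infusion plus hemin and menadione. Grow the coverslips anaerobically for 72 hours, swapping about three-quarters of the medium each day, and rinse once gently in PBS before staining.

If you ever seed more heavily and see weak staining, don't read that as proof of too few cells. There is no established density at which failure starts, so test yours. Split one culture between replicate coverslips at that density and at 0.01, treat them alike, and compare staining at the same endpoint after subtracting a medium-only coverslip. When the denser set is clearly paler, going back to 0.01 is the thing to try first.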